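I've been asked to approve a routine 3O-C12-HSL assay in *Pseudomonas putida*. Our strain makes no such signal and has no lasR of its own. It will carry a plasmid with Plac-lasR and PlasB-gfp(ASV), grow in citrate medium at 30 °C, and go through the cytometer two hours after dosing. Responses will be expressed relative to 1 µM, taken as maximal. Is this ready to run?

We are moving a circuit into a new organism and carrying its specifications along with it. Yet promoters and degradation tags only work through the host's enzymes, so output, speed and sensitivity can all shift. Here, too little receptor or too early a reading would make real signal look absent, while an unsaturated reference would inflate every percentage.

In the related *P. aeruginosa*, Plac-lasR can yield no detectable receptor activity, probably from poor promoter function, and GFP(ASV) can persist with a six-hour half-life. Reports are mixed even there, and lac promoters do work in some *Pseudomonas* constructs. For *P. putida* I have only a suspicion, but it needs settling before I sign.

I'll give our strain solvent or 1 µM for six hours, beside reporter-carrying *P. aeruginosa* ΔlasI with its chromosomal lasR intact. If only the latter lights up, we use that host, or express lasR from a promoter validated in ours and retest. Next I'll follow induced cells in nutrient-free, signal-free buffer to get the half-life, and choose the endpoint from time courses at low and high doses. Last comes a logarithmic series from 1 nM to at least 10 µM, with a confirmed plateau as our reference and extra points around the midpoint.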